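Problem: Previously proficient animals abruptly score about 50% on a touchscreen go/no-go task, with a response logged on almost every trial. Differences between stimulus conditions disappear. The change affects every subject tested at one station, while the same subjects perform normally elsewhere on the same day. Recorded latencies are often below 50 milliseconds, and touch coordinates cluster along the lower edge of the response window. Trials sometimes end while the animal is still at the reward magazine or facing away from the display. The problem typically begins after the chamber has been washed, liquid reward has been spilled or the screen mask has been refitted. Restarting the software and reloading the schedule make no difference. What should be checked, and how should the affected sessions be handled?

The station is almost certainly registering false touches, most likely from liquid or residue along the bottom of the response window or touch frame. A response on every trial makes all go trials correct and all no-go trials wrong, giving 50% with an even mix. Latencies below 50 milliseconds are too short to be responses to the stimulus.

Take the station out of use and run the touch diagnostic with the chamber empty. Then power down, remove the mask, and clean the screen and frame as the manufacturer directs, paying particular attention to the lower edge, where dried reward can block infrared beams. Dry everything thoroughly, overnight if liquid has seeped in, and retest with the mask off and then on.

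If touches appear only with the mask fitted, it is pressing on the screen or interrupting the beams, so reseat it or replace it if warped. If they persist without it, check the connectors for moisture, recalibrate, and swap in a working touch frame to establish whether it needs replacing. Before returning animals, require a full session length with no touches in the empty chamber, and confirm that real touches register in every window.

Use latencies and coordinates to find the onset, and compare it with the cleaning log. Exclude whole sessions at that station from then until the repair, regardless of score, keeping the raw files and reporting the exclusion as an equipment fault. Filtering out fast trials will not rescue them, because the animals also received rewards and timeouts unrelated to their choices. Reverse any training stage decisions based on those sessions, and check whether the exclusions fall unevenly across groups.

Run affected animals on baseline until they meet criterion on two consecutive sessions, then repeat lost tests where the design allows. To prevent recurrence, wash masks outside the chamber, apply cleaner with a cloth, and run a brief empty chamber check after every wash or refit.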